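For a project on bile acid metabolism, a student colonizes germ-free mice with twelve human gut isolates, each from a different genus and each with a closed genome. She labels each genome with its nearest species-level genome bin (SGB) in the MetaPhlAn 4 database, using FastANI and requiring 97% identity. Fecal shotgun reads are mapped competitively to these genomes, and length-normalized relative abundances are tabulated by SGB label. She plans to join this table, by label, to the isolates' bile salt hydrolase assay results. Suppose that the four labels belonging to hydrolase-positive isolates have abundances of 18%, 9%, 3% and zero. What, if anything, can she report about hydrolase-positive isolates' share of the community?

The arithmetic gives 30%, and its meaning depends on whether each label refers to the same organism in both tables. Bile salt hydrolase activity can vary among strains of a species, so attaching one isolate's phenotype to an SGB would be unsafe in a natural community. The abundance under that label might belong to a relative lacking the enzyme.

For that to happen here, another strain would have to contribute the reads. Yet the mice began germ-free, received known isolates, and were profiled against those isolates' own closed genomes. The MetaPhlAn database supplies only names. Two isolates sharing a name would corrupt the join, but members of twelve different genera will not plausibly match the same SGB at 97% identity. Even an imperfect species name would still connect the right genome to the right assay. Contamination by a close relative is conceivable, but nothing described suggests it.

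Misassigned reads are similarly unconvincing. Different genera share some conserved sequence and occasionally mobile elements, but competitive mapping across complete genomes leaves these a small part of the signal. Length normalization deals with genome size. Extraction efficiency and replication can separate genome proportions from cell proportions, which is the ordinary meaning of a sequencing abundance and needs no redesign.

The zero does not indicate a missing reference, because that isolate's genome was among the mapping targets. It means the isolate went undetected in feces, and any amount below detection would barely move the sum. Finally, the assay classifies the isolates, so the sum describes their abundance without measuring enzyme activity in the gut.

She can report that isolates testing hydrolase-positive make up 30% of the fecal community by length-normalized relative abundance, with three contributing 18%, 9% and 3% and the fourth undetected. I am confident that the join is valid as planned.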